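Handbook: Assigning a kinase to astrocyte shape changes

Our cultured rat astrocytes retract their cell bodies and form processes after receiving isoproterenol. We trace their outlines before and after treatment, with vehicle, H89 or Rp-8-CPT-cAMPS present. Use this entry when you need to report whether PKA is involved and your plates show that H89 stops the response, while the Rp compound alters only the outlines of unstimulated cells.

1. Cut isoproterenol three- to fourfold at unchanged antagonist concentration before blaming H89's other targets. Strong stimulation can supply enough cAMP to outcompete Rp compounds.
2. Verify that vehicle controls still respond, and use each treatment's own baseline, because resting shape shifts.
3. Measure cAMP with any agonist, because coupling can mislead. Even CXCL12, acting on a Gi-coupled receptor, rapidly raises it in CEM T cells, partly through calcium.
4. Confirm with a PKA biosensor and an inhibitor that does not compete with cAMP, because this advice rests mainly on one T cell line.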